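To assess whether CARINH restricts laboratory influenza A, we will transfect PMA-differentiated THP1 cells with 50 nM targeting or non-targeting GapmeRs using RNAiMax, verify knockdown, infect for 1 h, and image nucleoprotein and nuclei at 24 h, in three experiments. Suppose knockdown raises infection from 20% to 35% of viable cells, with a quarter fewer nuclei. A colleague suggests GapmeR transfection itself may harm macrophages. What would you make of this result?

Lipid transfection and phosphorothioate oligonucleotides can stress macrophages, but both groups receive the same reagent and 50 nM GapmeR. Harm from the procedure itself is therefore shared and cannot readily explain a difference between them. Only toxicity particular to the targeting sequence would escape that control.

The possible contribution of such cell loss can be estimated. For every 100 control cells, 20 are infected, whereas the knockdown leaves 75 cells, of which about 26 are infected. Infected cells have thus increased in absolute number. Even if every missing cell were uninfected, the smaller denominator would raise infection only to 20 out of 75, or 27%. Reaching 35% that way would require losing about 43% of the cells, all of them uninfected. Alternatively, losing a quarter before inoculation would increase the virus dose per cell by at most a third, giving roughly 26% infection under a simple Poisson model. Neither route accounts for the result. Fewer nuclei are also an expected consequence of heavier influenza infection, which kills and detaches cells, and any preferential loss of infected cells would make 35% an underestimate.

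A separate risk is that the targeting GapmeR cleaves another transcript that affects susceptibility. Verifying CARINH knockdown does not exclude this, although an on-target explanation is more economical, particularly as CARINH lies beside the antiviral regulator IRF1. Agreement between two non-overlapping GapmeRs would make an off-target explanation remote.

The result supports CARINH restricting influenza A in these cells, with knockdown increasing the infected fraction about 1.75-fold. General transfection damage does not explain it, and the lower nuclear count most likely reflects additional virus-induced death. Before that loss is reported as a survival effect, nuclei should be counted in mock-infected wells given each GapmeR, where similar counts would show that it depends on infection.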